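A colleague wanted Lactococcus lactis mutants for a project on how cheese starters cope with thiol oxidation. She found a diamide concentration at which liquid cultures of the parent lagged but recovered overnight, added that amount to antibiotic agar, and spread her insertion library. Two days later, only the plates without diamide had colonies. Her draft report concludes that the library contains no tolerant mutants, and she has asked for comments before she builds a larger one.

The conclusion is premature, because these plates may have stopped tolerant mutants along with everything else. Overnight recovery probably reflects a whole population using up the diamide. An isolated cell on agar has no such help, and more oxidant keeps diffusing towards it.

She should keep the library and find the plate dose directly. Fresh agar at 0, 2.5, 5, 10, 15 and 20 percent of her liquid concentration makes a sensible first series, with pretreatment, antibiotic and plating density identical to the screen's. She wants the level at which colonies stay distinct and no satellites develop. If only the control grows again, she should shift the series down, since extended incubation risks spontaneous mutants.

The close spacing matters. For heat-shocked Bacillus subtilis, the useful plate dose can be roughly a tenth of the broth dose, and a twofold error either way can spoil selection. That ratio is not established for Lactococcus, so her own series must decide. She should then recover candidates on diamide-free antibiotic agar and compare each with the parent in liquid, using equal inocula.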